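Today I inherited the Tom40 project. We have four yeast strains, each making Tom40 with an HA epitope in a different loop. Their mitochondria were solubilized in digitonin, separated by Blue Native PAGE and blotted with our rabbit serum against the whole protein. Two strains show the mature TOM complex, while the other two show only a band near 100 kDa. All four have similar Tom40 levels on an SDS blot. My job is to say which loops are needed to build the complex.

A native blot shows where antibody binds, and binding can change as subunits come together. An insertion might destroy the serum's favorite epitope while assembly buries the rest, leaving only the small form visible. Matching SDS signals cannot exclude that, so I cannot name any loops yet.

First I will check delivery by fractionation and protease treatment, with an intermembrane space protein as my integrity control, and confirm that digitonin extracts each variant.

The essential job is to blot each extract twice, using the serum and anti-HA. I will titrate both on native samples, take several exposures, and include untagged Tom40 and a functional tagged variant. A specific mature band with either probe means that some complex forms.

Since HA could be hidden too, I also need precursor import assays and bilayer recordings, looking for wild-type conductance among at least 100 insertions over three or more membranes.

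If activity survives without the band, the complex may be masked, scarce or fragile in detergent, or a smaller form may work. I will claim impaired assembly or stability only where both antibodies find just small forms and function changes to match. Even that would not prove that the loop contacts another subunit.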